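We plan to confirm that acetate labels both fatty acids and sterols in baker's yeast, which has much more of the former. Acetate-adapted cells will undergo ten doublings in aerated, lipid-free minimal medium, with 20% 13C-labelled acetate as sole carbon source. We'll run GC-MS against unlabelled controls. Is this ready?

Poor growth on acetate needn't worry you, since the cells are adapted.

A large pool does make me pause, because totals can obscure their ingredients, as a visual neuron's response obscures the shapes of its inputs. In serum-grown procyclic trypanosomes, overnight 13C leaves total fatty acids at background although they receive about as much acetate as sterols, probably because unlabelled lipid swamps it.

That requires an unlabelled supply, and you have essentially none. There is nothing to scavenge, and the inoculum will contribute about a thousandth of the final material.

Go ahead. Both classes should approach the acetate's own enrichment, whatever their sizes. Harvest after the ten doublings, prepare methyl esters and sterols as usual, and compare each with its control.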